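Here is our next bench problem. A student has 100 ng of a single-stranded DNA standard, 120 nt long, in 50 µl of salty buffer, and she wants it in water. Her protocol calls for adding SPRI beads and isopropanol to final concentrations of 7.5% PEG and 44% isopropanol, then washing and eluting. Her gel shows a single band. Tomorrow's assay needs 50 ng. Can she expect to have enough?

The yield she measures will reflect how much DNA leaves solution and settles on the beads. For short strands, that depends sharply on length: under her conditions, most DNA below 40 nt would be discarded with the supernatant. But look at her standard. It has 120 nucleotides, and binding at 44% isopropanol is essentially complete by about 70. She should therefore follow her protocol as written, elute in water and take her usual concentration reading. Even with ordinary handling losses, she can expect to have the 50 ng she needs.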